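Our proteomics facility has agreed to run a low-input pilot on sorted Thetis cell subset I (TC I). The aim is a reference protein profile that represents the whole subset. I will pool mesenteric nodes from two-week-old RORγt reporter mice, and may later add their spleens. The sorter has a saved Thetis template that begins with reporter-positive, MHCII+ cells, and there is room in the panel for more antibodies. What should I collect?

Collect all lineage-negative, CXCR6−, MHCII-high, NCAM1+ cells, whether or not the reporter is visible. RORγt is so weakly expressed in TC I that your saved template would send close to half of those in the nodes to waste. You would lose scarce material, and the profile would describe only the portion with the most RORγt.

Build a fresh template in this order.

1. Draw gates for viable singlets and then CD45+ cells.
2. Dump events that stain for TCRβ, TCRγδ, CD19, B220, NK1.1, CD88 or Ly6C, or brightly for Siglec-F.
3. Take the CXCR6− population, leaving lymphoid tissue inducer cells behind.
4. Take the MHCII-high population. Overlay reporter-positive TC I to guide the boundary, but keep the reporter out of the sort logic.
5. Sort everything above the NCAM1 fluorescence-minus-one boundary. This marker distinguishes TC I from conventional dendritic cells.

Before collecting, inspect the reporter in the sort gate against cells from a mouse without it. A little over half should be positive, and a nearly uniform positive population suggests that the old gate is still active. Save both proportions with each sample. To estimate the starting supply, run a separate aliquot with beads and calculate gated events × (beads added ÷ beads acquired) ÷ fraction of the sample stained.

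Other markers offer no shortcut. RORγt-Cre tracing misses most reporter-negative TC I, PRDM16 is low or absent, CD11c is variable, and AIRE is shared with TC III.

Treat spleen as unvalidated, because the evidence comes from a single reporter in two-week-old mesenteric nodes. Before submitting splenic material, sort its reporter-positive and reporter-negative fractions separately and check by single-cell sequencing that both are TC I.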